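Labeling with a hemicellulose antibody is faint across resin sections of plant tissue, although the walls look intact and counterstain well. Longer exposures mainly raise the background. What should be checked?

Check for epitope masking first. Pectin often hides xyloglucan and mannan in primary walls that otherwise look normal. Treat sections with 0.1 M sodium carbonate for two hours, then pectate lyase (about 10 µg/mL in 50 mM CAPS, 2 mM calcium chloride, pH 10) for two hours. Alkali also removes acetyl groups that can block binding, but avoid it if your epitope requires esters. For cereal xylans, try lichenase or arabinofuranosidase. Both leave acetyl groups in place, so if walls stay blank, try 2 M urea for 30 minutes, then 0.1 M NaOH for 30 to 60 minutes. Use coated slides, since these treatments loosen sections.

Next, suspect the reagents. Confirm that the secondary matches the primary's species and class, since many wall antibodies are rat, and some are IgM. Try a fresh primary aliquot overnight at 4°C, at 1:5 to 1:10 for hybridoma supernatant.

One run should separate these causes. Compare treated and untreated sections with a known positive tissue and a no-primary control, all at the same exposure. Improvement after treatment indicates masking, while a faint positive control points to reagents, filters or processing.

If only your specimen stays faint, consider the embedding. Epoxy, osmium and strong glutaraldehyde can reduce labeling, so test formaldehyde-fixed hand sections and switch to LR White if those are bright. If they are also faint after unmasking, the epitope may be scarce, and a second antibody to the same polymer is the best next step.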